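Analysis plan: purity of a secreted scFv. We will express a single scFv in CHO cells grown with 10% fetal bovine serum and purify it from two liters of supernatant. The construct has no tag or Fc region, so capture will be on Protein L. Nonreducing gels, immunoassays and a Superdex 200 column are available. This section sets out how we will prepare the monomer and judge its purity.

Most people would trust a single size-exclusion peak, since charts list Protein L as not binding bovine immunoglobulin. Yet one tandem scFv captured from bovine plasma carries bovine IgG, albumin–product complexes and a kappa-chain species of about 50 kDa. Protein G removes most IgG and size exclusion reduces albumin, but kappa chain stays with the monomer.

This isn't established for our fragment or medium, so we will pass a little eluate over Protein G, measuring bovine IgG and scFv before and after at matched dilution. If IgG falls and scFv comes through, we will treat the batch and take its flow-through to size exclusion.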